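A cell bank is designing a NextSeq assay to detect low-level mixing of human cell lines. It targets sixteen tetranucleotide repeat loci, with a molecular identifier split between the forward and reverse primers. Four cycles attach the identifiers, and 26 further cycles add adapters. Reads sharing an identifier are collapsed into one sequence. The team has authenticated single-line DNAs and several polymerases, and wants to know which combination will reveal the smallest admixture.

The usual approach ranks enzymes by fidelity and concentrates on the longer PCR. However, fidelity describes substitutions, whereas minor repeat alleles are obscured by stutter from strand slippage. Counting cycles also assumes that slippage per cycle is equal in two very different reactions.

Let B be the fraction of molecules shortened by one repeat during barcoding, and A the fraction shortened during adapter PCR. When both are small, raw stutter is approximately B + A. Barcoding uses scarce enzyme, scarce primers and long annealing, so B cannot be inferred from its share of the cycles. Changing that enzyme can move raw stutter more than changing the adapter enzyme.

Now group the reads into families. Late slips are usually outvoted, while a barcoding slip can found an entirely wrong family. Consensus stutter is therefore roughly bB + aA, where the surviving fraction b is much larger than a. Expect about a threefold reduction overall, with the relative gap between barcoding enzymes intact.

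Specifications do not supply B. SuperFi II can give twice the stutter of Phusion Hot Start II, although both proofread and carry DNA-binding domains. The procedure must therefore rest on measurement.

1. Barcode identical single-line DNAs with each candidate, starting with Phusion and fixing the adapter enzyme.
2. Check the fraction of reads assigned to the loci under real barcoding conditions.
3. For each locus, divide n−1, n+1 and other erroneous reads separately by all assigned reads.
4. Repeat after consensus, requiring three reads per family.
5. Inspect wrong families. Absence of the true sequence suggests a barcoding error.
6. Choose an enzyme with low errors and adequate yield, and then optimize the adapter enzyme.
7. Set stutter thresholds, remeasuring after any enzyme or lot change.

Evidence for the twofold gap is narrow, and cycling or repeat length may alter it. Steps 3 and 4 establish it for this assay.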